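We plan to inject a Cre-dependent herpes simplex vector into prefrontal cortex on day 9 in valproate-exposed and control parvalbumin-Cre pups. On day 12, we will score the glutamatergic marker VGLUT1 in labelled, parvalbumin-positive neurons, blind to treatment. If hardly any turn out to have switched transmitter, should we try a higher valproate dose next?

Three days may sound too short for expression, but it suffices for your herpes vector.

I would look instead at how cells qualify for scoring. When a treatment erases the qualifying signal, its strongest responders get filed elsewhere. Fungal spores lying outside airway cells can stain so faintly, probably through arrested germination, that they are recorded as engulfed. Your switched neurons could likewise be recorded as leak, making an effective dose look useless.

Neurons that have just lost parvalbumin transcript and protein can still hold Cre, though nobody knows why or for how long. Your virus can therefore label them without a reporter allele. Before changing the dose, stain both groups for Cre and parvalbumin on day 9. Look for a higher parvalbumin-negative fraction among Cre-positive cells after valproate, with stable totals. Then rescore VGLUT1 in all labelled neurons, measuring true leak in Cre-negative pups.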